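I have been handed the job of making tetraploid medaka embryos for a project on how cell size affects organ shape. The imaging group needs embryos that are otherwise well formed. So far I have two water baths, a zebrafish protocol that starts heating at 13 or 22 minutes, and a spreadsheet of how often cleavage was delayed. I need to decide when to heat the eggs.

My spreadsheet tracks doubling, but I need health, which stalls cannot predict. In zebrafish, health depends on the stage heated and is best in the two minutes or so between pronuclear fusion and prophase. That comes near 18 minutes at 28 °C, between the protocol's times. I cannot assume medaka share either the clock or the tolerant stage. I will stain unheated eggs fixed two minutes apart, find where fusion ends, and heat siblings at equally fine spacing around it. The proportion of doubled embryos that develop normally will decide my timing.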